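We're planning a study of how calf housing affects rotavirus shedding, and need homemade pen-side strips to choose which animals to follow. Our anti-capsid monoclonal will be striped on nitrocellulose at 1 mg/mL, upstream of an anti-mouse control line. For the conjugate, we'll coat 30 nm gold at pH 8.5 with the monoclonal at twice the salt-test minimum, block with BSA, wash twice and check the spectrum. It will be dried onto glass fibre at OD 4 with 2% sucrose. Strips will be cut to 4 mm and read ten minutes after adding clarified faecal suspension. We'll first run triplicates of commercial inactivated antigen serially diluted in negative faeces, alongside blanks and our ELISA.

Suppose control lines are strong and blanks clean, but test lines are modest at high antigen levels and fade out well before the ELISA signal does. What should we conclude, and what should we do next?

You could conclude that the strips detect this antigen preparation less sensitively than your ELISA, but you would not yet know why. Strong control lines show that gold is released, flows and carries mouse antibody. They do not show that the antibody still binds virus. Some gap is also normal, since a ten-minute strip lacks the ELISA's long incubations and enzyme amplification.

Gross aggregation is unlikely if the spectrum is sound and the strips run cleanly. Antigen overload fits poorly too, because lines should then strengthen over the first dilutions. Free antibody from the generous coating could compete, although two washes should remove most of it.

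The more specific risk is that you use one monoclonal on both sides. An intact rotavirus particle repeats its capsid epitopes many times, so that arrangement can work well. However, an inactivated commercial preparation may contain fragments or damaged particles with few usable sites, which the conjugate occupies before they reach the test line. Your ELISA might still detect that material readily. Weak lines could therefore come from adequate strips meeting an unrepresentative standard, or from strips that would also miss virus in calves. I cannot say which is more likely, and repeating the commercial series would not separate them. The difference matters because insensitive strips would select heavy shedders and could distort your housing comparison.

Fresh samples alone would still leave one question open: has the amount of detector ever been chosen for signal? The salt test measures only colloidal stability, and OD 4 is a starting guess. Because the gold reaches the virus before the test line does, a generous dose might cover the shared epitope even on whole particles. Adding more would then weaken the line, although it would help if label were simply scarce. The balance may differ between antibodies and laboratories, so you need to measure yours.

Do not yet conclude that the antibody or the format is inadequate. Cross loadings of 0.5, 1, 2 and 3 times the stabilizing minimum with OD 0.5, 1, 2, 4 and 8, holding volume constant and checking spectra as before. Run each in duplicate on negative faeces and a weak, fresh calf positive. Better lines with less detector would point to masking. Adopt the best stable combination with clean blanks, and enrol by ELISA until replicated dilutions show adequate sensitivity.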